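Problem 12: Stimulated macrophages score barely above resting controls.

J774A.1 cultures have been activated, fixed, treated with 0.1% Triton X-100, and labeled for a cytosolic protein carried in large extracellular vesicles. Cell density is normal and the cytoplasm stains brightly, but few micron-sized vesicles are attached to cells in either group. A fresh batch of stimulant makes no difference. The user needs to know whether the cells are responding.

Suspect vesicle loss during permeabilization before blaming the stimulus. Fixation holds the cells down, but their vesicles can lift off at only 0.01% SDS plus 0.004% Triton, far below routine strength.

Prepare new samples and substitute PBS containing 0.0015% SDS and 0.0006% Triton X-100. Leave it on for 8 minutes at room temperature, then give a single careful wash. Keep the remaining steps free of detergent. Expect staining to remove about half the vesicles even so, and treat the result as an underestimate. Retention is only roughly known, so check it in transmitted light before and after staining.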